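Where does an error go when a model can't correct it? I've been reading about enzyme crystals in which manganese gets modelled as zinc. Zinc has more electrons, so the fit compensates by making the site look only about four-fifths full.

I also read that brain scans split into few networks yield denser, less consistent connections, probably because unrelated signals must share one time course. Apparently the error goes wherever the model still has freedom.

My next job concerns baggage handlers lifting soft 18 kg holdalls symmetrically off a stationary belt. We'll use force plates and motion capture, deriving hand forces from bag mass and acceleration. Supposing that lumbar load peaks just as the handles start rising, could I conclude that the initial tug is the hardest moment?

I too would be fixing an unknown and letting the result compensate. My zinc, or network count, is the premise that the hands immediately carry everything. A sagging bag stays partly on the belt, so I might blame the tug for weight not yet lifted.

With rigid boxes, mass-derived forces can overstate spinal peaks by up to about 25% in the first and last quarters, shifting them towards pickup or placement. Labs' findings are mixed, and for holdalls I can only suspect it.

Before concluding anything, I'll compare with load cells in the handles. I'll also check that the maximum vertical pelvis residual stays below 5% of peak net external force, because its average could hide the problem.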